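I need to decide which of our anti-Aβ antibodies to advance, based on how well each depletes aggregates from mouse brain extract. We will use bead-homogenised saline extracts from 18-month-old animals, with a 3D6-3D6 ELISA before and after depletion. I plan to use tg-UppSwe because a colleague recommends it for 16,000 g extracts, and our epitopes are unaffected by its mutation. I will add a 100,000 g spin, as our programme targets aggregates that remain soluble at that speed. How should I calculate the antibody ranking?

Change the tissue before you rank anything. Your colleague's advice holds at 16,000 g, where tg-UppSwe outperforms tg-ArcSwe and tg-Swe in this ELISA despite its much smaller total Aβ. Your extra spin makes it the weakest of the three. A starting signal nearer the blank leaves less room to distinguish good depletion from excellent depletion.

Prepare several tg-ArcSwe and tg-Swe cerebra at 1:5 in Tris-buffered saline. Spin for an hour at 16,000 g and 4 °C, then respin at 100,000 g. Compare dilution series of those final supernatants against wild-type extract, and pool the stronger line that carries your epitopes. If the gap is within animal variation, either will serve.

For each antibody, use blank-corrected concentrations to calculate:

Depletion = 1 − (aggregate remaining with test antibody ÷ aggregate remaining with isotype control).

Check that carried-over antibody does not block 3D6, and keep poor plaque stainers in the screen, since they can still bind extracted aggregates. Advance the antibodies that deplete the 100,000 g tg-ArcSwe or tg-Swe pool best at matched doses.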